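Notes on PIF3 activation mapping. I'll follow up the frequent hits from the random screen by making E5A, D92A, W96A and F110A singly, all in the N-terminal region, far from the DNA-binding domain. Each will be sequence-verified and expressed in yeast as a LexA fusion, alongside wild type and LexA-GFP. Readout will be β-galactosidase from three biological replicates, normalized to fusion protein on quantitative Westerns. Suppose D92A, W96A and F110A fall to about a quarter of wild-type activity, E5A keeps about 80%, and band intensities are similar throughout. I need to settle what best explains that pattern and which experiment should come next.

Could the three substitutions simply misfold the whole fusion? That would require each to disrupt a structure on which the rest of the protein depends. PIF3's N-terminal region is predicted to be largely disordered, as activation domains usually are, and LexA folds and binds its operator independently. Single alanines here are very unlikely to unfold it. Similar band intensities also argue against destabilization, and activity is already normalized to protein. Global misfolding is a poor explanation.

The residues themselves suggest a better one. An aspartate and two aromatics within about twenty positions are typical of an acidic activation domain, in which negative charge keeps hydrophobic side chains exposed for coactivator binding. The mild effect of E5A shows that losing an acidic residue elsewhere matters much less.

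The best explanation is that D92, W96 and F110 contribute to an activation domain spanning roughly residues 90–115. Next, fuse approximately residues 80–125 to LexA, in wild-type and mutant forms, to test whether this segment is sufficient for activation and depends on the same three residues.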